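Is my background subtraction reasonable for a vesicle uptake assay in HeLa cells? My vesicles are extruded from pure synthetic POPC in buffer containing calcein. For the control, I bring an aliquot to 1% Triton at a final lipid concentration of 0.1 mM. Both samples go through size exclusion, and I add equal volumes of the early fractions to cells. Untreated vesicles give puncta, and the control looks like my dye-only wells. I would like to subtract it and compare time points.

**Best answer:** Go ahead and subtract it. Triton controls become doubtful with cell-derived pellets stained with a protein-reactive dye such as CFSE, where resistant vesicles or protein aggregates can stay fluorescent and elute early. Your vesicles are pure synthetic POPC, so there is no protein to aggregate. This fluid lipid dissolves readily in your more than hundredfold detergent excess, and the column separates out the released calcein.

Use the same imaging settings throughout, subtract the matching control at each time point, and compare the corrected signals across independent preparations.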